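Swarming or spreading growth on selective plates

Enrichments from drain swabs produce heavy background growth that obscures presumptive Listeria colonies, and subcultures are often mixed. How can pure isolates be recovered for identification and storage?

Dilute the enrichment and plate it on well-dried chromogenic agar, such as ALOA, alongside PALCAM. Spreading is most often due to wet plates and a heavy inoculum, so dry plates until no surface moisture remains, then streak 10 µL or spread 100 µL of the thousandfold to hundred-thousandfold dilutions. Read at 24 and 48 hours at 37 °C.

If background persists, a Gram stain and catalase test will usually identify it. Large Gram-positive rods suggest Bacillus, and catalase-negative cocci suggest enterococci. Both can mimic Listeria, and it helps to plate from both half Fraser and the secondary Fraser broth, at 24 as well as 48 hours. Swarming Gram-negative rods suggest Proteus and weak selection, so check the age and supplements of the medium, and purify on Columbia CNA agar.

Touch only the top of up to five separate presumptive colonies and restreak on selective agar. Then streak a single colony on tryptone soya yeast extract agar or blood agar, repeating until growth is uniform. Never bank directly from a selective plate, because suppressed contaminants survive beneath the colonies.

Confirm small, catalase-positive, Gram-positive rods by MALDI-TOF, PCR or a biochemical strip, and freeze at −80 °C in 15 to 20% glycerol. For plates that remain overgrown, transfer a sweep into fresh Fraser broth and plate dilutions the next day.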